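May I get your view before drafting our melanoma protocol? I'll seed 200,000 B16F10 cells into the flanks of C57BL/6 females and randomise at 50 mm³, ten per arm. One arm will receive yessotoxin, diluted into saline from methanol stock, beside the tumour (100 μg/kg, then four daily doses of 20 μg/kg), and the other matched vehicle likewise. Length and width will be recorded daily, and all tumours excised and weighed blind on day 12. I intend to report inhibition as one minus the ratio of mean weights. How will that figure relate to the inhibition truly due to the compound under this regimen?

The thing I'd think through is the local dosing. Five injections beside a small tumour cause some wounding and inflammation, and deliver a little methanol, any of which could nudge growth. But your controls get the same needle, volume, solvent and schedule, so those effects are present in both means. If the procedure made all tumours 10% smaller, for example, that factor would cancel in the ratio.

To distort the comparison, the vehicle would have to damage the tumours so badly that little growth remained to inhibit, or interact strongly with yessotoxin. Methanol stock diluted into saline is unlikely to do either to something as vigorous as B16F10. And the quantity you want is the effect of adding the compound under this regimen, which is exactly what differs between your arms.

The rest of the design supports that comparison. Randomising at 50 mm³ balances engraftment and starting size, and taking every tumour on the same day avoids selecting among them. Blind weighing also makes the endpoint much less sensitive than calipers to swelling in the surrounding skin.

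That leaves ordinary sampling error. If weights vary with a coefficient of variation of roughly 40 to 50%, ten mice per arm gives a relative standard error of about 20% on the ratio. An observed inhibition of 60% would then have a 95% interval of very roughly 40 to 75%.

So one minus the ratio of mean weights will be an essentially unbiased estimate of the day 12 inhibition due to yessotoxin under this regimen. Report it as planned, relative to matched vehicle and with a confidence interval.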